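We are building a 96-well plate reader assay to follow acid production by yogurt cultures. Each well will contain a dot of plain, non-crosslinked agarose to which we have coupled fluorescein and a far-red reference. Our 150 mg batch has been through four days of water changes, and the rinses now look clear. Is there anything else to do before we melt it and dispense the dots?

Yes. Despite clear rinses, much of the dye may remain unattached and could leak out, shifting your ratios. Further weeks in water may not clear it.

Fully dissolve the batch in 20 mL DMSO, add acetone until nothing more precipitates, and transfer the solid to 200 mL acetone overnight. Rinse and dry it.

Then recast a sample and measure fluorescence recovery after photobleaching on a confocal, in both colors. Monitor several bleached spots for 500 seconds and one for 1–2 hours. Dispense only if none recovers, and otherwise repurify.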